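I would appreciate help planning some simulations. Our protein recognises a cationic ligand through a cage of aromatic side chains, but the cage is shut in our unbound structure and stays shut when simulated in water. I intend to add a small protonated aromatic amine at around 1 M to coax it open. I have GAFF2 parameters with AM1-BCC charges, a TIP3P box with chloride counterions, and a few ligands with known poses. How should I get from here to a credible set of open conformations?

The usual approach is to run charged probes unmodified, trusting electrostatic repulsion to spread them out. But at 1 M the Debye length is only about 3 Å, and aromatic cations can still π-stack, as protonated isoindoline does in GAFF2/TIP3P. Stacks use up free probe, so your cage may open too rarely.

1. Run a short unmodified pilot. Calculate cluster sizes and the radial distribution function between ring centres. A strong peak at 3.5–6 Å with persistent stacks means aggregation. If the probes mix, skip to step 5.
2. Attach an uncharged dummy atom, held at each probe's aromatic ring centre. Between dummies, apply U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], with Rmin = 12 Å and ε = 0.0001 kcal/mol. Amber files take Rmin/2, so enter 6 Å.
3. Zero the dummy's Lennard-Jones terms with every other atom type, using ParmEd's changeLJPair. Otherwise it will also repel water and the cage.
4. Verify that the stacking peak has gone and the curve levels off near one.
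5. Start with ten 20 ns replicas, discarding the first 10 ns of each for mixing.
6. Run a separate set with neutral pyrimidine or acetonitrile, since different probes can expose different conformations.
7. Cluster frames on cage side-chain RMSD. Inspect the small clusters, because closed states usually dominate.
8. Select open states by pocket volume, cross-cage distance and visual inspection. Dock your known ligands, aiming for an RMSD below 2 Å.

The evidence for this stacking is limited to short simulations of one probe in one force field, and it does not establish real solution behaviour. Treat the parameters as starting values and let your pilot decide. The repulsion can also stop several probes from sharing a pocket.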